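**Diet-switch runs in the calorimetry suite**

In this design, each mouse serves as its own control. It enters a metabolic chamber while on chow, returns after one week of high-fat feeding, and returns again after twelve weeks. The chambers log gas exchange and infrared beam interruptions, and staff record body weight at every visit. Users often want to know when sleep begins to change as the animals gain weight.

Beams register movement, and diet can change sleep without a matching change in movement. Sleep may rise within a week, while mice remain active. Once they are obese, scoring 40 seconds of inactivity as sleep can conceal the increase, and 20, 30 or 50 seconds also fail.

1. Label beam counts as locomotor activity, summarized per mouse by phase and two-hour bin, because they cannot date a change in sleep.
2. Record EEG/EMG at every visit. Using each mouse as its own control does not cancel an error that changes with its condition.
3. Track growth, since tethers in sparsely bedded cages without nests can suppress weight gain.
4. Regress each outcome on current weight and percentage weight change, allowing for repeated measures. Wake time can follow both, while activity may follow weight alone.
5. Validate any substitute against simultaneous EEG at each visit and phase, because the evidence covers only male C57BL/6J mice. Calculate proxy sleep minus EEG sleep, and require its mean change between visits to be small beside the expected effect.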